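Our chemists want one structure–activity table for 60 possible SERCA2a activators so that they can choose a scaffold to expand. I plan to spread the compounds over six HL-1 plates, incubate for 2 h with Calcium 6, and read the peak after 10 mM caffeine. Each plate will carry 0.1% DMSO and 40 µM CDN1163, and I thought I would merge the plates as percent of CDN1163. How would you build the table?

Each value will come from a transient: caffeine opens RyR2, stored Ca²⁺ lights up the dye, and the signal falls as the cytosol clears. In your protocol CDN1163 alters both the height and the fall, taking half-decay from a few seconds to nearly a minute with increasing dose. A single percent-of-CDN1163 column would treat that mixed response as a pure gain in height, and could make scaffolds with very different traces look equivalent.

1. Collect 10 s of baseline, then read every 2 s for 3 min after caffeine.
2. Divide each well's peak minus baseline by the mean DMSO amplitude on its own plate. Merge the plates using these ratios.
3. Add a half-decay column at every dose, measured from the peak until half the rise is lost.
4. Use CDN1163 to verify that each plate responds. It qualifies as a clean 100% only at a dose where it decays about as fast as vehicle.

Mark each scaffold as mainly raising the peak or also prolonging the signal. Send representatives of both kinds to an NADH-coupled ATPase assay on cardiac microsomes, and choose among the scaffolds confirmed there.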